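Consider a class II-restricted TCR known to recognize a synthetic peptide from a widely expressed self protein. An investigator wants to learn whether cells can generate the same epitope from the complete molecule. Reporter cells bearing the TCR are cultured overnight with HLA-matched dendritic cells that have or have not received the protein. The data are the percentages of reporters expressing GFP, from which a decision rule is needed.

The customary rule demands a high loaded-to-unloaded ratio, but it treats unloaded cells as antigen-free even though they make the protein.

Let T be tonic activity, E the epitope displayed from the cell's own protein, A the epitope from added protein, and f a saturating response. Approximately:

- Unloaded signal is U = T + f(E).
- Loaded signal is L = T + f(E + A).
- Unloaded signal under complete HLA blockade is B = T.

As E grows, f saturates and L/U approaches one despite real recognition. Two measurements follow.

First, U − B estimates f(E). Obtain it by treating unloaded cells with isotype or HLA blocker at 10 µg/mL, and check T with reporters alone.

Second, L − U is easiest to see when f(E) is small. Therefore also measure it on monocytes or blood mononuclear cells, which may display less, and confirm that it is blockable.

Retain the TCR if either difference exceeds a threshold set from replicates and an irrelevant TCR.

How often E matters is unknown. Other HLA-bound ligands can mimic it, so verify its source by knockdown and with donors sharing only the restricting allele. For proteins the presenters lack, E is zero and the customary rule holds.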